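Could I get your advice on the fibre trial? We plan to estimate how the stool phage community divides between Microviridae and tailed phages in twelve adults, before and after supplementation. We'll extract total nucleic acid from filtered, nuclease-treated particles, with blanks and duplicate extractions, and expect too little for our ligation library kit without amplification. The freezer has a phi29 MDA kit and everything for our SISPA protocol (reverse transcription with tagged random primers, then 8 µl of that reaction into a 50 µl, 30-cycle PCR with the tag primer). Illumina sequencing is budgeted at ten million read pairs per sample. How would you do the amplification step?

Phi29 would supply plenty of DNA, but it also travels repeatedly around small circular templates. Microviridae have small, circular, single-stranded genomes, so MDA tends to inflate precisely the group being measured. Would pairing the samples cancel that? Not reliably, because the bias can vary with input and composition, and the proportions would remain wrong.

SISPA avoids rolling circles, but what does its first step do to DNA? Reverse transcriptase can extend primers on single-stranded DNA, whereas tailed phage duplexes will remain largely closed under the mild heating usual for RNA. As described, there is also no second-strand step to put a tag on the other end of each product.

The 8 µl transfer matters here. It carries leftover tagged random primers into the PCR, where they may prime on newly melted DNA and supply the missing tags. A convincing smear could therefore appear, with its composition governed by inefficient, accidental priming and thirty cycles of amplification. Results are mixed between labs on how far this favours Microviridae. Total nucleic acid also brings RNA, which would consume reads without informing this comparison.

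Could amplification simply be skipped? Even with enough material, ordinary ligation requires duplex ends and would largely miss Microviridae. Blanks address contamination and duplicates address repeatability, but neither reveals a consistent preference for one genome type. Ten million read pairs should be ample, though depth cannot undo that preference.

I would use neither freezer option, and buy a low-input library kit that attaches adapters to single-stranded DNA. Shear the extract to open the circles, heat-denature it so both genome types enter as single strands, attach adapters, and amplify only with the minimum indexing PCR. Convert reads to genome proportions allowing for genome length and for two strands per tailed phage.

Before committing the trial samples, take a known mixture of phiX174 and a tailed phage through the whole procedure at comparable input. If its ratio is recovered, proceed. If it is reproducibly skewed, report proportions with that bias estimate, and if it varies erratically, hold the samples until recovery is stable.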